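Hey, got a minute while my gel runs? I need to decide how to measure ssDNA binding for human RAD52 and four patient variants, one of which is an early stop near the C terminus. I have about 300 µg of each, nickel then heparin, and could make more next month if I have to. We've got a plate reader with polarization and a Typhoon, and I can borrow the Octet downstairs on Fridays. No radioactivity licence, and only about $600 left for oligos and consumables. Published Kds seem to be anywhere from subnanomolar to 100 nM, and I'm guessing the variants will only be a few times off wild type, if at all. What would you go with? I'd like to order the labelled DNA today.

I'd go with fluorescence polarization. It measures binding in solution, is precise enough for a few-fold difference, and uses only a few micrograms per curve, so you have plenty of protein. Today, order an HPLC-purified, unstructured 30-mer with a 5' fluorescein, plus the same oligo unlabelled. The smallest scale is ample and should leave most of your budget for black nonbinding 384-well plates.

Start with 1 to 2 nM DNA in 20 mM HEPES pH 7.5, 150 mM KCl, 1 mM DTT, 0.01% Tween 20 and 0.1 mg/mL BSA. Run 16 twofold dilutions from 1 µM protein in 20 to 30 µL, with DNA-only wells, and read at 30 and 60 minutes to check equilibration. Watch total intensity too, because binding can change the dye's brightness and skew the fit.

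The main trap is binding so tight that you're just titrating the DNA, which makes every variant look like wild type. Each oligo occupies several subunits, so this can happen even with a midpoint around 10 nM monomer. Pilot wild type at two DNA concentrations fourfold apart. If the midpoint moves, raise the salt until it stops moving, trying 250 and then 350 mM. Then run all five together on three days and report apparent affinities relative to wild type.

Concentration errors could easily mimic your effect, so check A260/280, compare the proteins on one Coomassie gel, and use the truncation's own extinction coefficient. If your His tag is C-terminal, check how that construct was built, and don't assume it will bind normally, since the tail is basic. Losing the tail can also favour closed rings, which tend to bind more weakly than open ones. Labs differ on whether both forms occur, so before interpreting a difference, check that variant and wild type on Resource S or Mono S, where open rings elute first. Identify the peaks by electron microscopy and compare matching forms. Confirm any difference with an independent prep next month.

The Typhoon is your fallback and second method, using the same oligo in gel shifts, with agarose if complexes stick in the wells. I'd skip the Octet unless you need kinetics, because rings rebinding on the sensor complicate the fits and tips would eat your budget.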